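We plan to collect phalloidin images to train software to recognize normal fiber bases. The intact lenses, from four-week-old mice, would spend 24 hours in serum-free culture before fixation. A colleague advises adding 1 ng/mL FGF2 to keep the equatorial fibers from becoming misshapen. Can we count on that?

Yes, for the youngest fibers. That dose keeps them near normal, suppressing the extra protrusions that appear as hexagonal bases are lost in unsupplemented culture. It also suppresses the natural protrusions of slightly older fibers, so those would teach your software the wrong shape. Adding more packs the tips closer together at 5–25 ng/mL, so avoid explant doses.

Use 1 ng/mL and stain freshly fixed lenses alongside for comparison by zone. Train on cultured fibers still anchored at the fulcrum, and take your examples of detached fibers from the fresh lenses.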